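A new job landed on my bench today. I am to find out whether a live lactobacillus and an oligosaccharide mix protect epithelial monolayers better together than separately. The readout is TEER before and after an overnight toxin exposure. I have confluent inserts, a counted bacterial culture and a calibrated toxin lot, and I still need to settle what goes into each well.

Each final reading reflects a night of bacterial growth, so a small inoculum with sugars can end up dense. Synergy can peak low and disappear above 10⁷ cfu/mL. I will center on 10⁵, a thinly supported starting guess, and test washed bacteria tenfold from 10³ to 10⁸, with and without oligosaccharides, all under challenge. Then I will confirm the dose where joint protection most exceeds the summed separate effects. I cannot choose by pH or unchallenged TEER, because protective wells can reach pH 5 and overdosed ones can look fine without toxin.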